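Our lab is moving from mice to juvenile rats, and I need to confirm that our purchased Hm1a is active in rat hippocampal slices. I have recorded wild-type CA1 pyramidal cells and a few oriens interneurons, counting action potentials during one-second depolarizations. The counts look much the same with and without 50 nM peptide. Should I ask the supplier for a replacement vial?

Test it synaptically first, because active peptide can leave those counts unchanged. Somatic current probably bypasses dendritic amplification. With inhibition intact, set Schaffer collateral shocks to evoke four to six spikes in ten trials at 1 Hz. Add Hm1a, keep the intensity fixed, and compare the probability change across cells with time-matched vehicle. Look for a rise in pyramidal cells as well as oriens interneurons. That expectation rests on mice, so if rats show nothing, run the same test in juvenile mouse CA1 before blaming the vial.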